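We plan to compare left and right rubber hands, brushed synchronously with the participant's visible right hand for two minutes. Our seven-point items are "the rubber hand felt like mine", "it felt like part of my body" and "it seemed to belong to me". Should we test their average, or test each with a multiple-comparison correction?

Averaging causes trouble when an unresponsive ingredient waters down a responsive one. That is probably why freshly labelled fat in trypanosome parasites disappears against their large unlabelled stock. In your design, the diluting ingredient would be a rating of touch on both hands, which can stay high with a wrong-sided model even as ownership drops.

But your three items all ask about owning the rubber hand, and none asks about touch. Their average is already an ownership score, and splitting it would only multiply the tests of one question. Take each participant's three-item mean for each model, and compare the models with a single paired t-test.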